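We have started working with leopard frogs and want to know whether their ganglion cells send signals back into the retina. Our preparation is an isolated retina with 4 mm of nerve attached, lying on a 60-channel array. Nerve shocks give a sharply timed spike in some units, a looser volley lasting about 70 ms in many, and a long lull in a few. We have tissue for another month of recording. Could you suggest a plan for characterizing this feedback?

Above all, record the same units before and during gap-junction blockade with 100 µM meclofenamic acid, and judge the volley and the lull independently. The volley looks like spread between coupled cells, but it could arise because shocking the nerve briefly makes cells more excitable. Finding it in units without antidromic spikes, or losing it when you shock the bath, cannot settle that. If the drug removes the lull, you know it acted, and a surviving volley should not be counted as coupling.

For every condition, work in the dark and deliver 100–200 shocks at intervals of 1–1.5 seconds. Include units firing above 1 Hz, since a lull is hard to see in quieter ones.

Divide the response at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Bootstrap trials to compare each interval's rate with the 320 ms preceding the shock, applying Bonferroni correction. Confirm the sharp spike's antidromic latency in the raw voltage.

Next, run a separate block of inhibition with 100 µM picrotoxin and 1 µM strychnine. A lull abolished by this treatment as well supports feedback through coupled inhibitory amacrine cells.

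Then bring potassium to 13 mM, removing equivalent sodium. A larger share of excited units with an unchanged antidromic share would fit altered excitability, though only weakly, because potassium also changes circuit activity and which units qualify.

Should you add visual flicker, fit a sigmoid relating spike probability to the filtered stimulus at each delay, letting both bounds vary. Nonspecific firing lifts the floor, whereas lost gain lowers the ceiling.

Expectations here rest on limited salamander evidence, so your paired recordings must decide for frog. Without them, leave the volley's mechanism open. If it persists, report that coupling alone is unlikely and intrinsic change is plausible, while acknowledging partial blockade, chemical excitation and efferent fibers as alternatives.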